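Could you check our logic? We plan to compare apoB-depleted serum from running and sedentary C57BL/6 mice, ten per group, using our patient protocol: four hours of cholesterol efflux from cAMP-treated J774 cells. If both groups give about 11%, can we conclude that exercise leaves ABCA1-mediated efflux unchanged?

Your interpretation is crossing species along with your protocol. Expectations formed in one group carry its proportions with them, making a new group seem more similar than it is. Inhibitor doses that stop respiration in human cancer cells, for instance, can leave mouse melanoma cells respiring.

Here, experience with patients would make you credit ABCA1 with too much, so you could dismiss a real effect. With mouse serum, expect only about 1 point (range 0–2) of a 10–12% total to come from ABCA1. Halving it would barely move your reading.

Test each serum at least in triplicate on cells given 16–18 hours with and without 0.3 mM cpt-cAMP. Subtract each condition's serum-free blank, then compare the treated-minus-untreated differences between groups, with mice as replicates.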